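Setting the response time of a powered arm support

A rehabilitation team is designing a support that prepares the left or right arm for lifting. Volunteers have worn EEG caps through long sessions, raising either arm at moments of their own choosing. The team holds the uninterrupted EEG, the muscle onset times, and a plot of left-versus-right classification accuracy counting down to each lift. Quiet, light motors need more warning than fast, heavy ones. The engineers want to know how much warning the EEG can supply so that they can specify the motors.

The specification must come from a test that puts the decoder in the device's position, with no knowledge of when the next lift will occur.

A countdown plot supplies that knowledge implicitly. It includes a brain state when a lift followed and omits it when nothing did. Since slow activity resembles its own recent past, any difference between arms at movement onset also extends backward. The resulting rise can reflect the signal's memory while offering no usable warning. Cross-validation, causal filters and permuted labels all leave this selection in place.

Begin by stepping through every rest period at fixed intervals, taking only the EEG preceding each step. Record which arm moves next. For each candidate warning time, also record whether a left lift, a right lift or no lift falls within it. Retain the many empty windows in the test set. Grouping windows by their distance from the lift would bring the bias back.

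Next, fit probabilistic models with and without EEG and evaluate them on held-out blocks. The fall in average log loss estimates the information I = H(R) − H(R|S), where H is entropy, R the outcome and S the signal. Evaluate which arm and when separately, because the support needs both.

Then account for the original plot. Cluster the EEG patterns, estimate transitions between clusters at step Δt, and calculate the relaxation time τ = −Δt/ln|λ| from the transition matrix's second-largest eigenvalue by magnitude. Let held-out likelihood set the history length, and confirm that τ holds as the cluster count changes. Simulate these dynamics, releasing lifts from arm-associated states through an independent random gate tuned to the observed lift rate. If the countdown analysis produces a similar rise here, its onset does not demonstrate early intention.

Specify slow motors only if forward prediction succeeds at the horizon they require. The procedure is data-hungry and is supported by theory and simulation without validation on recordings, so confirm the warning in a live session before purchasing.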